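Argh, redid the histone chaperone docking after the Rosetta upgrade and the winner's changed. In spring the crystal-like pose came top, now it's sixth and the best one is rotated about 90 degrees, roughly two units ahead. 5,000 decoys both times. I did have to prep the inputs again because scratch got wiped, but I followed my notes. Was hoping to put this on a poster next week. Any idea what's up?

My bet is the redone prep, followed by ordinary sampling noise, then the upgrade itself. Two units is small enough for any of them, so the poses may always have been nearly tied.

1. Check the inputs for differences in chains, histone tails, missing residues and relax or prepack settings. Even identical notes can give a different structure, because relaxation is stochastic. Any surviving spring decoy gives you something to compare against. Prepare three to five copies and see whether the ranking moves.

2. Check noise by repeating with new seeds. If these were global runs, 5,000 random starts can miss whole basins, so spring's may never have reached the rotated pose. If the winner flips, pool the runs and compare clusters by their best five or ten interface scores.

3. Check the version by comparing score weights and flags in the logs, then rescoring the same models with both builds, if you can. If that flips the order, use one build throughout and report it.

The quickest useful run is local refinement of both poses, about 500 decoys each from a few of those preps, which should finish overnight. If the crystal-like pose wins consistently, describe the refinement and call it the best of the poses sampled. Claiming it's the lowest overall would need a broader search, such as replica-exchange docking, which can wait until after the poster. If they overlap, show the score against RMSD plot with both labelled and say docking recovers the crystal-like pose among the top solutions, which is fine for a poster. If the rotated one keeps winning, report that, and check whether it uses a surface normally covered by a missing histone partner or tail.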